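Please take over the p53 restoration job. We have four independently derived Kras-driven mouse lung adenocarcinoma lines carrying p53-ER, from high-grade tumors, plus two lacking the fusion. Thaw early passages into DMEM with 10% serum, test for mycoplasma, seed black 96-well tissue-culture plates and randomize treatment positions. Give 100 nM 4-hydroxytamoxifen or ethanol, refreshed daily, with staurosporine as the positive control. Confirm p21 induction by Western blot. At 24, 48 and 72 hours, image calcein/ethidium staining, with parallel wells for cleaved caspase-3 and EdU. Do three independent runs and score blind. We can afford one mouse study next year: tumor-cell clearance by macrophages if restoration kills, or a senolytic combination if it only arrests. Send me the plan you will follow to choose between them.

The choice of mouse study rests on whether these wells report the fate that the cells would meet in a tumor. Toxicity from ethanol or 100 nM 4-hydroxytamoxifen is unlikely, and the vehicle and fusion-negative lines would expose it. Phenol red and serum estrogens should barely activate the usual tamoxifen-selective receptor domain. Ethidium also covers death that bypasses caspase-3, so those elements can stay.

The culture surface concerns me more. Rigid, serum-coated plastic promotes spreading and strong integrin survival signaling, which can let a cell arrest when p53 would kill it in tissue, though some labs see this effect and others do not. All four lines share that surface, so their agreement would not settle the matter. Induction of p21 confirms p53 activity, and staurosporine confirms that death is detectable, but neither shows that the threshold for p53-driven death is realistic.

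Daily feeding pushes in the same direction. It replenishes survival factors and removes detached, dying cells before imaging. Gradual killing could therefore leave a sparse, calcein-positive, EdU-negative population that looks arrested. Even true arrest at 72 hours need not be senescence, which is what a senolytic would require.

I will follow your plan with two additions. First, I will run the same lines and treatments as established spheroids embedded in soft basement membrane matrix, which removes contact with plastic and retains dead cells during feeding. Second, I will extend parallel wells to roughly a week, withdraw the drug, and assess regrowth and senescence-associated beta-galactosidase. Substantial fusion-dependent death in most lines will favor the macrophage study, even if it appears only in matrix. Durable arrest with little death in both formats will favor the senolytic study. If arrest reverses or the lines split evenly, I will tell you that neither study is yet supported. I am fairly confident that the original format risks undercounting death, but only moderately sure that matrix will predict the mouse, since it still lacks immune cells and the tumor's nutrient supply.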